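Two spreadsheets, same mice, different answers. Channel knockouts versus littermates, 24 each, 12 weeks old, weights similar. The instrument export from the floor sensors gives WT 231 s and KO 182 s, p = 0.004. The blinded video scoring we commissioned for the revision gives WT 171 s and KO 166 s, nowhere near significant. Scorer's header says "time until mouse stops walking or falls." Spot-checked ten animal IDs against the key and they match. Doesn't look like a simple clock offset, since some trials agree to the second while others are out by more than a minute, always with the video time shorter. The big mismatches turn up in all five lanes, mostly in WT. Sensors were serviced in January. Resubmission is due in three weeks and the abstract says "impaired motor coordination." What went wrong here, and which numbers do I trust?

Most likely both are accurate, and your wild types are clinging to the rod and riding around. The scorer stops the clock when walking stops, while the sensor waits for the fall. That would explain the exact matches, the one-way mismatches, and a gap of 60 s in WT against 16 s in KO. The video is closer to coordination, but keep both: 44 s of your 49 s difference arises after walking stops, and may be a real phenotype in holding on.

1. Today, watch the ten largest mismatches and a few matching trials. You should see passive rotation begin at the scorer's time. If the mice merely pause and resume walking, the scoring was too strict, so have it redone blind.
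2. Have the scorer record the first full rotation, the number of rotations and the fall on every trial. Compare walking time (to the first rotation, or the trial's end if none), remaining time and rotation counts by genotype and sex, with mouse as the unit.
3. If you have animals, run grip strength and an inverted screen test next week. Knockouts that hang on less could be weak, easily fatigued or simply less inclined to cling.
4. Report both endpoints with confidence intervals, and explain the difference to the editor. Call walking unaffected only if its interval excludes a meaningful deficit.

If clinging is confirmed, "impaired motor coordination" has to go unless another assay supports it. Even without new experiments, you could write, "Knockouts fell earlier from the rotarod, reflecting less passive clinging, with no detectable difference in walking time."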